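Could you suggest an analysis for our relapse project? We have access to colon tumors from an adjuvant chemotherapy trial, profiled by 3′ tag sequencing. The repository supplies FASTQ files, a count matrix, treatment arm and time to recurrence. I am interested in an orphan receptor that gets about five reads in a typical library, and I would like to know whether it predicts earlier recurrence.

With five reads, annotation and counting rules could reorder your patients enough to change the answer. Name the supplied matrix as primary before looking at recurrence, then process the FASTQs through a second pipeline. Keep patients present in both, and measure agreement by Spearman correlation and the fraction staying on the same side of the median. Standardize each normalized, logged version as z = (x − mean)/SD and fit identical Cox models, including treatment arm. Publish the agreement and both hazard ratios with intervals, calling conflicting conclusions processing-sensitive. The evidence comes from conventional RNA sequencing and is slim, so let this check decide.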